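Can a result repeat perfectly and still be wrong? Plant engineers measuring the drug precursor taxadiene know that it can. An enzyme added to boost production instead raises a leaf compound with almost the same chromatographic timing and the same main mass signals. Every replicate can repeat the false gain.

Virologists can likewise photograph particle after particle from a bacteriophage stock and see one type, when it contains two of matching shape. Sequencing exposes the pair. In both fields, repeating a measurement cannot separate things that look identical to it.

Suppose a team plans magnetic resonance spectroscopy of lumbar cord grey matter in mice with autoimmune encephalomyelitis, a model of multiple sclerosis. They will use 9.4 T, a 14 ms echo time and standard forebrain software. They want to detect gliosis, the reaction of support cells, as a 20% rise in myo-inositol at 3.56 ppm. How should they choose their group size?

That spectral position is their equivalent of timing or particle shape, and the unnoticed companion is the neurotransmitter glycine. In this tissue glycine appears to supply most of the peak, and it is the more plausible source of a rise during disease. A calculation based on the peak's variability could deliver a well-powered glycine study, mislabelled as evidence of gliosis.

The team should first run a pilot with both compounds in the fitting model, extending to 4.2 ppm to capture another myo-inositol signal. They should accept estimates with fitting uncertainties, called Cramér-Rao bounds, up to about 15%, and count the passing animals in each group. Group sizes should follow each compound's own variability and pass rate. If myo-inositol mostly fails, they should treat its change as undetermined, size the scanning study for glycine, and assess gliosis by tissue staining.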